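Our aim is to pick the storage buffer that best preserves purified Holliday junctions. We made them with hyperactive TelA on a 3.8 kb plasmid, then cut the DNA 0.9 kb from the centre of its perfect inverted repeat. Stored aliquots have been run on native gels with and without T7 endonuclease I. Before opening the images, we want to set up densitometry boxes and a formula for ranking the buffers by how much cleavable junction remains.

The combination of hyperactive TelA and a perfect inverted repeat determines where the boxes belong, because such junctions are digested mostly to single arms.

Each junction contains two arms of a = 0.9 kb and two of b = 2.9 kb, totalling 7.6 kb. Two strand cuts make two pieces averaging 3.8 kb: either two of a + b, or 2a and 2b. Four cuts make four pieces averaging half that. Boxes placed only at 1.8, 3.8 and 5.8 kb would therefore miss most of the product, even after gentle digestion.

Add boxes at 0.9 and 2.9 kb. Since staining roughly follows mass, calculate for each lane, after background subtraction:

F = (summed signal in all five boxes) / (total lane signal).

Rank the buffers by F with nuclease minus F without it. Subtraction removes pre-existing fragments, including ordinary telomere resolution products. Confirm that the slow band falls correspondingly and that unreacted linear plasmid resists digestion. Treat the ranking as approximate, because the evidence for single-arm dominance is qualitative and proportions can vary.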